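An early indicator overstates success when it can stay normal while a later requirement fails.

Microchannels molded in a water-softening composite illustrate this. They have excellent depth when peeled from the mold, but soaking and heat sealing can remove half of it or more. Measurements made beforehand exaggerate the eventual flow.

Gene correction offers another example. A fluorescent reporter driven by its own promoter shows that inserted DNA is present, while the therapeutic protein may be almost absent, possibly through promoter interference. Counting bright cells then exaggerates the repair.

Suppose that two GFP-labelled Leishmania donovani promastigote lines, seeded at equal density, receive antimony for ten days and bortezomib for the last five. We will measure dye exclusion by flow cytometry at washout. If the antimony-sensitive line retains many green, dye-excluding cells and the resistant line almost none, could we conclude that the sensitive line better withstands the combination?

Here too, the measurement stops short of the outcome.

| Case | Indicator | Still required |
|---|---|---|
| Channel | Molded depth | Surviving sealing |
| Gene | Reporter | Making protein |
| Parasite | Green, intact cell | Dividing again |

The sensitive line's prospects would be overstated, suggesting a cross-tolerance that it may lack.

You could conclude only that it retains more intact cells. Under this regimen, such cultures mostly fail to regrow, whereas nearly empty resistant cultures recover. This reversal is unexplained and rests on limited evidence. Follow washed, independent cultures of each line and schedule weekly for three weeks, alongside antimony-only controls. Compare the fractions regrown, with binomial intervals, and keep negatives longer to catch late recovery. Claim cross-tolerance only if regrowth supports it.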